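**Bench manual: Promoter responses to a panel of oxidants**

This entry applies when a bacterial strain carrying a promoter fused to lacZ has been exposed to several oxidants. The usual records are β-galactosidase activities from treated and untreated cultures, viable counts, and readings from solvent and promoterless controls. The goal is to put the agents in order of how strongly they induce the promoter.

1. Establish the order by quantitative RT-PCR against a stable reference. Oxidants can depress LacZ activity unequally, and the routine controls miss this.
2. Expose untreated LacZ-containing extract to each dose or solvent for the full treatment time, without reducing agents. Lower activity reveals direct damage.
3. Treat a constitutive fusion identically, because exposure inside cells differs. Activity dropping relative to lacZ mRNA reveals interference.
4. Accept enzyme ratios only where both checks show no loss beyond replicate variation, since other doses may understate induction.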